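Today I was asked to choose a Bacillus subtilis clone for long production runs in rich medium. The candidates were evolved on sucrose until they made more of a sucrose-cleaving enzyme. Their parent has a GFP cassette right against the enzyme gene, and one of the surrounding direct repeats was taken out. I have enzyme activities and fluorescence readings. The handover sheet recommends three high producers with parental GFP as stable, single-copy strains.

That recommendation rests on GFP, which sucrose never selected for. A repeat-independent duplication could have copied the enzyme gene alone and then expanded. Such an array could collapse during our runs.

So I need the enzyme gene's own dosage, from cells fresh off selection. I'll check that qPCR efficiencies are near 100%, subtract a distant single-copy gene's Ct from the enzyme gene's, and subtract the parent's corresponding difference. That gives ΔΔCt, and 2^(−ΔΔCt) gives copies. I can't predict how common this is in Bacillus, so I'll test all three against replicate parent cultures before choosing.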